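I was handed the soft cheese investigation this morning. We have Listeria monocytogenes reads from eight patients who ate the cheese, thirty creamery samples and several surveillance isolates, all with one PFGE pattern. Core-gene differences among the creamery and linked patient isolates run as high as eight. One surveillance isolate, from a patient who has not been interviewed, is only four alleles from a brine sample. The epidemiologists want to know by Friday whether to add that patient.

Decide by clade, and confirm across the whole genome before adding anyone. Four alleles sounds convincing, but unconnected producers can share a lineage, leaving an outsider nearer than some true members. A cutoff or UPGMA could then admit it. I'll combine assembly-based and assembly-free calls, use neighbor joining because it allows unequal rates, and root on a same-sequence-type isolate with another pattern. Does this patient fall within the clade of creamery isolates and linked cases? That tree is no guarantee, so I'll check it against whole-genome MLST or SNPs, and the interview.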